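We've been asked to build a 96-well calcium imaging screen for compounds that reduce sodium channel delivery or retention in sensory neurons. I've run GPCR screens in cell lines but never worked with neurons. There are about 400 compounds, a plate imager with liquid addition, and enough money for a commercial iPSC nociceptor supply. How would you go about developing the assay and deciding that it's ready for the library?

I'd build it around a 24-hour compound incubation followed by a sodium channel-dependent calcium response, with an acute counterscreen to remove ordinary blockers. First decide which channel matters. iPSC nociceptors usually express Nav1.7 but often have little functional Nav1.8, so get patch clamp evidence before reserving a single lot.

Start with 20,000 to 40,000 cells per well on the supplier's recommended coating, and compare responses at three, four and five weeks. Use gentle half-medium changes and fill the outer wells with buffer, since detachment and evaporation cause much of the noise. Load with 2 to 4 µM Fluo-4 AM or Cal-520 AM for 45 minutes, record a baseline, and add stimulus slowly.

Titrate veratridine from about 1 to 100 µM and work near its EC50 to EC70, because saturation hides partial channel loss. Confirm block with TTX. Veratridine mainly reports TTX-sensitive channels, so for Nav1.8 try a pyrethroid such as deltamethrin in TTX, and verify with a selective blocker. Finish with 30 to 50 mM KCl to flag toxicity and calcium channel effects.

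Next, show that you can detect lost channels, using target knockdown and, as a rough trafficking control, brefeldin A at a tolerated dose. Extend to 48 or 72 hours if turnover is slow. Compare resting and sensitized cultures too, since disrupting Nav1.8 retention by ankyrin can have no visible effect at rest. Try 250 µM 8-Br-cAMP for 30 minutes at 37°C, after compound incubation and just before reading. This may not carry over to iPSC neurons or other retention mechanisms, so check that it raises the sodium channel-dependent signal and improves your control window before adopting it.

I'd call it ready when three independent platings give Z′ around 0.4 to 0.5 or better, control CVs below 15 to 20%, and reliable detection of a 30 to 50% reduction. Then screen in duplicate at 3 to 10 µM with 0.1% DMSO, which takes about 16 to 20 plates with controls.

Retest hits as dose responses, favoring those that need prolonged exposure and spare KCl responses and viability. Confirm by patch clamp and surface labeling, checking total channel protein too. If the neurons stay too variable, screen a stable channel-expressing line and save them for confirmation.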